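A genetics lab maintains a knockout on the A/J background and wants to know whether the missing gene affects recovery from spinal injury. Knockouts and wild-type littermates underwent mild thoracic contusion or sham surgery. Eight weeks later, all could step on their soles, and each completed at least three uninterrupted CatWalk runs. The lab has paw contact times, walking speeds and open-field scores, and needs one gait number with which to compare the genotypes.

Each run yields a record of when every paw lands and lifts. That record contains both the order of contacts and their durations.

The regularity index uses only order, so it detects injury when orderly sequences become disordered. In uninjured A/J mice, about half the steps already fall outside those sequences. Mild injury may change that fraction very little, leaving genotypes with similar scores despite unequal recovery.

Durations can change even when order does not. Holding one paw down longer alters which paws share the load. For any paw combination, therefore, define:

Support = 100 × time on that combination / total time analyzed.

Use girdle support, meaning both forepaws alone or both hindpaws alone, as the primary number. Keep four-paw support secondary. This ranking is empirical and thinly supported, so confirm that it separates injured from sham wild types.

Because the knockout could alter baseline gait, average runs within mice and estimate:

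Genotype effect on the deficit = (injured − sham) in knockouts − (injured − sham) in wild types.

Test this interaction two-sided. Slow walking lengthens contact overlap, so repeat with speed adjustment, then check agreement with the open-field scores.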